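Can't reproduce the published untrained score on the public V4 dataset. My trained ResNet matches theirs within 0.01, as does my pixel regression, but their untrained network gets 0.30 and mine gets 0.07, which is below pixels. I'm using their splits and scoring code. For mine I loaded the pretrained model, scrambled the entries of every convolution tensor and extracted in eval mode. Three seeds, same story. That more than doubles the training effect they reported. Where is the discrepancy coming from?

Almost certainly the scrambling, which can destroy image information that a freshly initialized network preserves. In a ResNet the likeliest reason is batch normalization. Scrambling the convolutions leaves the pretrained running means, variances, scales and offsets in place. In eval mode these no longer match the activations, so channels can die or blow up, which would explain scoring below pixels.

Build a fresh model with weights=None and rescore, since that is probably what they did. Its early layers should roughly match or beat your pixel regression. To confirm the cause, compare the fraction of constant units per layer in the two versions.

If you also want a shuffled control, reset the batch norm parameters and statistics, run a few thousand images through in train mode without gradients, then extract in eval mode. If the fresh model still misses 0.30, check their initialization, batch norm mode and whether they selected the best untrained layer separately. Report trained minus fresh as the training effect, since any further drop from scrambling reflects your choice of control.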